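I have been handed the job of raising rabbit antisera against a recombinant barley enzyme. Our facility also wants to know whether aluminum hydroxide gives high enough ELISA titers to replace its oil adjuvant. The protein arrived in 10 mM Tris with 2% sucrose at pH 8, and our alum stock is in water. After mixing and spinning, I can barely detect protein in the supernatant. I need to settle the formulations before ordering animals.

The depleted supernatant tells me that the protein binds, but it cannot tell me how rabbits will respond. With little salt, alum can adsorb well and immunize poorly, so I could dismiss it unfairly.

Ionic strength is I = ½Σcz², summing each ion's concentration times its squared charge. My Tris gives about 5 mM, sucrose adds nothing, and the alum stock dilutes it further. I will therefore bring the finished mixture to 140 mM NaCl.

Next I will recheck adsorption and conformational epitopes, watching for precipitation or heavy desorption. I can accept 70–80% binding. I will also fix mixing and holding times and compare settling between batches.

Titers will decide the formulation. I want constant aluminum, three antigen doses covering a hundredfold range, a protein-only control, and a comparison with oil after each injection.

The evidence for salt is thin and comes from mice, so it may not carry over. A low-salt rabbit arm would test that. If numbers allow just one alum formulation, it gets the salt.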